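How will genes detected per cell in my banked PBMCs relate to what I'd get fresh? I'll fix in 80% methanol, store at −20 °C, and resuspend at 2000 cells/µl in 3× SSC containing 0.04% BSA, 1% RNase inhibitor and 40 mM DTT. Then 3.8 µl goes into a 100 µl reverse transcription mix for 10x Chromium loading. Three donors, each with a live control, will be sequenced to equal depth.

Methanol fixes cells by dehydrating them and precipitating their proteins, leaving RNA in place without crosslinks. The vulnerable step is rehydration, when RNases can regain activity and transcripts can leak through permeabilised membranes. Cold, concentrated SSC with RNase inhibitor and DTT protects the RNA during that step.

That buffer then enters the reverse transcription, where salt could slow the enzyme and citrate could bind its magnesium. At full strength, 3× SSC contains 450 mM NaCl and 45 mM citrate and would be inhibitory. However, 3.8 µl in 100 µl is a 26-fold dilution, leaving about 17 mM NaCl and 1.7 mM citrate. That is a small addition to a reaction that typically contains around 75 mM salt. The citrate will bind some magnesium, but reverse transcription mixes generally supply several millimolar, so enough should remain. The added 1.5 mM DTT is harmless. At this loading volume, carryover should have little effect on cDNA yield or length.

You should therefore detect nearly as many genes per cell as in the live controls, with a modest shortfall from leakage and handling. As a rough estimate, expect medians around 80–100% of fresh at equal reads per cell, with the same major populations resolved. Keep the cells cold, load them promptly after rehydration, and compare each donor's fixed and live samples within cell types, since monocytes and lymphocytes naturally differ in gene counts.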